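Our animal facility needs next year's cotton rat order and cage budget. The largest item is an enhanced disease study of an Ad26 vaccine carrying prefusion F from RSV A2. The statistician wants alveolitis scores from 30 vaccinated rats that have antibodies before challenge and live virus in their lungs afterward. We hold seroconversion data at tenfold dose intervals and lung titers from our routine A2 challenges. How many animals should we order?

A rat counts only if two events occur. Let s be its probability of seroconverting and b its probability of lung infection once seropositive. The usable fraction is s × b, so the required number is N = 30/(s × b).

With A2 challenge, b is near zero at any dose, which pushes N into the thousands. Tenfold more inoculum scarcely moves b and tends to raise background alveolitis.

A subgroup B challenge raises b, but only while immunity is weak. At 10⁶ particles or more, cross-protection returns b to nearly zero, whereas too little vaccine collapses s. The product therefore peaks with a mismatched strain at the edge of seroconversion. Budget for 10⁵ pfu of RSV B Wash 18537 after 2×10⁵ to 6×10⁵ particles.

Evidence for this range is narrow, so estimate both probabilities in a pilot with two- to threefold spacing, seeking s near 0.75. Supposing b were 0.5, N would be 80. Add a margin, the pilot animals, protective-dose groups, and mock, prior-infection and formalin-inactivated vaccine controls.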